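Dear colleague,

Receptor modelling for drug screening is meant to produce a pocket that picks out active compounds. Modellers often keep only models that hold a reference molecule in its crystal pose. That can discard the best one, possibly because a pocket shaped around an odd pose suits other compounds better.

Similarly, biochemists screening bacterial extracts for proteins that bind a signalling nucleotide advance only scores above a threshold. Selective binders can land just beneath it, probably because other proteins capture the probe and add noise. In both fields, a picture of the ideal success eliminates real ones untested.

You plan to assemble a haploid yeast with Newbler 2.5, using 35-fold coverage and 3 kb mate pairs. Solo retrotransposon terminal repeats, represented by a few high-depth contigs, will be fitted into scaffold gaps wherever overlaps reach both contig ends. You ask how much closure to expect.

Your ideal success is the flawless overlap, and your odd pose is a repeat with a foreign tip. In bacterial assemblies, a collapsed repeat often ends in one locus's flank, spoiling its overlaps everywhere else. I suspect your yeast will behave similarly, leaving fillable gaps open, though I can't say how many.

To find out, align each gap's flanking kilobase locally against all contigs, and see whether unaligned repeat tips match the flanks of other gaps. If so, accept the correctly oriented overlaps, starting above 95% identity in the aligned part. Trim each disagreeing tip, preserve the unique flank, and merge without duplicating the overlap.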